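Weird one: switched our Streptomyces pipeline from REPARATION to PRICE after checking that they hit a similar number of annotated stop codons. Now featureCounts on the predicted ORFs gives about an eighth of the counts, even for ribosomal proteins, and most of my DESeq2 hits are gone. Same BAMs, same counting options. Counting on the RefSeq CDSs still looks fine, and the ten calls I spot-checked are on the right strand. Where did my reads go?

Your reads are probably sitting just upstream of ORFs that PRICE has called too short. Matching a stop codon says nothing about the start, so a call covering the last eighth of a gene passes your check while collecting roughly an eighth of its reads. PRICE was developed for eukaryotic data with clear triplet periodicity and often calls fragments inside bacterial genes, possibly because the fuzzier footprints mislead its start selection.

Divide each call's length by that of the RefSeq CDS sharing its stop, and compare the featureCounts .summary files from the old and new runs. Those two checks separate the possibilities:

1. If the calls are much shorter and the reads moved to Unassigned_NoFeatures, it is truncation. Confirm it on a few ribosomal protein genes in IGV, then replace each matched call with the full annotated CDS.
2. If the reads moved to Unassigned_Ambiguity, you have overlapping calls with different IDs, and featureCounts discards their shared reads by default. Keep one ORF per stop and strand, and remove nested calls from the gene-level annotation. A trial with -O should restore the counts, but don't feed that into DESeq2, since it counts reads repeatedly.
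3. If the ORFs are full length in PRICE's own output but short in your GTF or SAF, the conversion is at fault. Check which coordinates it takes for the start and end.

For differential expression, I'd count on RefSeq CDSs plus novel ORFs that don't overlap them on the same strand, and go back to REPARATION, or try DeepRibo, for discovery. Avoid simply extending every call to the farthest in-frame start, because stop codons are scarce in GC-rich Streptomyces and you will often overshoot.

The lost DESeq2 hits are what you'd expect from lower counts, and most should return. Before swapping callers again, score start agreement and 70% reciprocal overlap (`bedtools intersect -u -s -f 0.7 -r -a genes.bed -b calls.bed`) alongside the stops. Repeat at 1% and 90%, since a steep drop from loose to strict flags calls of the wrong length.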